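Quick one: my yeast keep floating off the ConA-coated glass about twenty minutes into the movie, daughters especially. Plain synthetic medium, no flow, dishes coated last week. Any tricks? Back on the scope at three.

My best bet is a weak or aged coating, so coat fresh dishes before three. Use a fresh aliquot of ConA at 1 to 2 mg/ml in water, ideally with about 1 mM each of calcium chloride and manganese chloride, since it needs both metals to bind. Cover the glass for 15 to 30 minutes, remove the liquid, rinse once with water and let it air dry. If the solution beads up, plasma clean the glass first, or give it ten minutes in 1 M NaOH and rinse thoroughly.

Wash log-phase cells in fresh synthetic medium, especially if they grew in YPD, which interferes with binding. Glucose competes too, so let them settle for five to ten minutes in sugar-free medium if your experiment tolerates brief starvation. Rinse off loose cells, gently add warm complete medium down the wall, and allow 20 to 30 minutes on the stage for recovery. Seed sparsely, keep the lid on, and slow the stage between positions.

Before starting, tap the dish while watching in brightfield. If mothers wobble or slide, adhesion is still poor, so try a neighbour's ConA. If mothers hold and only newborn daughters leave during the movie, that's a limitation of the method, because buds often grow without touching the glass.

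If you need to follow those daughters, I'd go straight to an agarose pad today. Make 1.5 to 2% agarose in your medium, set a slab a few millimetres thick, and lay it over about 2 µl of cells in the dish. A damp tissue around the inside edge keeps it from shrinking. It takes about twenty minutes and holds cells in one plane for several hours.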